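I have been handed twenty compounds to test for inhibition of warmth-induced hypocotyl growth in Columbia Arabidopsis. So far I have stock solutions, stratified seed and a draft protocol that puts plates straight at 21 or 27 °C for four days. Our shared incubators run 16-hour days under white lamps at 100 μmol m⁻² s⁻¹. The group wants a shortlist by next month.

My solvent controls would barely respond, leaving little to inhibit, because CRY1 masks warm elongation in young seedlings under bright, long days. I must settle brightness, timing and photoperiod together. I could dim to about 10, or try bright 8-hour days, but the incubators are shared. I will therefore keep 100, give everything four days at 21 °C, then shift half to 27 °C for another four. Lamps differ, so I will first confirm that untreated wild type at least roughly triples relative to cool controls. A smaller percent response in cry1 would be normal on this schedule.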